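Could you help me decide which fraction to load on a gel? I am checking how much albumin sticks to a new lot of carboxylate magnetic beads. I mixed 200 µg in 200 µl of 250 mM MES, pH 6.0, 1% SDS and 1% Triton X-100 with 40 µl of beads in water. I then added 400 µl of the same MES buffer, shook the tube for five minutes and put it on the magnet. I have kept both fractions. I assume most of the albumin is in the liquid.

Load the supernatant, where most of your albumin should indeed be. Your 400 µl addition was aqueous buffer, so the protein remains soluble and coated with detergent, with little reason to stick to negatively charged beads.

That reasoning becomes misleading when ethanol is added to around half the volume or more, as in SP3 cleanup. Denatured albumin is then captured almost completely even at pH 6.0, probably through aggregation. Your tube contains no organic solvent to drive that process, so the ordinary expectation holds.

1. Measure the supernatant volume, which should be near 640 µl. Full recovery would give about 0.31 µg/µl.
2. Dilute some starting albumin to that concentration in matching buffer, without beads.
3. Run equal volumes of the reference and supernatant, along with a few reference dilutions to confirm that staining is proportional to load.
4. Estimate the free fraction from the ratio of supernatant to reference band intensity.
5. To detect minor sticking, rinse the beads in buffer, heat them in gel sample buffer and run that extract too.

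A faint band from the beads could reflect slight adsorption or carried-over liquid.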